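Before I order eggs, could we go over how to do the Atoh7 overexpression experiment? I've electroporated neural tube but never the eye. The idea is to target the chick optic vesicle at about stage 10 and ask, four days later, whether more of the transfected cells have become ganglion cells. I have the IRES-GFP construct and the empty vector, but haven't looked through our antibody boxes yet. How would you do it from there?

I'd compare the percentage of GFP cells expressing Brn3a between Atoh7 and empty vector embryos. Order about five dozen eggs to get six to eight good eyes per group.

1. Check that the promoter works in chick (CAG is ideal), and look for mouse anti-Brn3a and rabbit anti-GFP, since IRES expression is often dim. Islet1 is a reasonable substitute through E6, about when you'll collect, if you exclude horizontal cells with Prox1 and cholinergic amacrines with choline acetyltransferase. Don't substitute RA4 or neurofilament-M, which transiently label precursors of every retinal neuron class.
2. Incubate for about 36 to 40 hours, window, and fill one optic vesicle with 1 to 2 µg/µl DNA plus Fast Green.
3. Put the anode beside the distal vesicle, which becomes neural retina, and the cathode across the head, about 4 mm away. Start with five 50 ms pulses at 15 V, avoiding the heart.
4. Add saline, seal, and screen for eye GFP the next morning.
5. At four days, fix for two hours in 4% PFA, cryosection at 12 µm and stain.
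6. Count at least 200 GFP cells per embryo, blind, using embryos as replicates. Match central regions, because differentiation spreads outward.

Dividing cells dilute the plasmid while postmitotic cells retain it, which can exaggerate the effect, so collect a few at 48 to 72 hours too. If day four GFP is too sparse, move to a transposon vector. Practice on the first dozen with empty vector.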